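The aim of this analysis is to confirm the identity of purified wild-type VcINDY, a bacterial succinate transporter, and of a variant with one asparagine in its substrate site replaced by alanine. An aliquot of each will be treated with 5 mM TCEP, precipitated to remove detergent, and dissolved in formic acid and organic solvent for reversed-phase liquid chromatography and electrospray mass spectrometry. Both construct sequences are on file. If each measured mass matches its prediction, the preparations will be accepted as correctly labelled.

The standard intact-mass workflow applies, including the reduction step. Millimolar TCEP matters when a measurement depends on native transport or binding: at 5 mM, it eliminates succinate uptake by the cysteine-free form of VcINDY in liposomes. Here the aliquots will be unfolded in acid and organic solvent, and only the mass of the chain will be read. That measurement requires neither an active transporter nor an available substrate site.

1. We will calculate the average mass of each construct from its sequence, including any tag or residues left after cleavage, with cysteines in the reduced state. The variant is expected to be about 43 Da lighter than the wild type.
2. We will calibrate the spectrometer and fix the acceptance tolerance from its performance on a standard protein of similar size. The tolerance must be well below the difference between the constructs.
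3. We will reduce, precipitate and redissolve both aliquots identically. Samples will be kept cold and injected promptly, because prolonged exposure to concentrated formic acid adds formyl groups.
4. We will run solvent blanks between injections, since hydrophobic proteins tend to carry over on the column.
5. We will sum the spectra across each protein peak and deconvolute the charge-state series, using the same settings for both samples.
6. We will calculate the mass error as the observed mass minus the predicted mass. Additional peaks will be compared with common modifications, such as a gain of 16 Da for oxidation, a gain of 28 Da for formylation, or a loss of 131 Da for removal of the first methionine.

A preparation with an unexplained mismatch will be held for peptide mapping. Each one whose main species falls within tolerance will be accepted as correctly labelled, and 5 mM TCEP will remain in the sample protocol.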